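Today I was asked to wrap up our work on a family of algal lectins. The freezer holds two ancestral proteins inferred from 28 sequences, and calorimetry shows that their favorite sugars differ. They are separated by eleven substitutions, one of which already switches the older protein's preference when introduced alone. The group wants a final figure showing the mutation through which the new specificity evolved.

The natural first move is to make the other ten mutants and try a few alternative ancestors. But all of those come from the same small alignment. If our favorite residue appeared later in several algal lineages, thin sampling could have placed it among the eleven by mistake, and the real contributor might be absent. More calorimetry would reveal neither problem.

I will therefore start with the databases, pulling all usable homologs, including transcriptome entries, near outgroups and early-diverging members of every descendant group. From those I will derive a fresh tree, ancestor pair and substitution list. I need each candidate's support at both nodes and its number of origins. For replacements requiring several base changes, I will also look for intermediates. With no established safe sample size, I must see whether placement stops moving as my subsets grow.

Then I can test candidates and combinations in the rebuilt older lectin, repeating the strongest in a second reconstruction. Our favorite may well hold up. Until it does, the caption will claim sufficiency in this background and mark the timing as dependent on sampling.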